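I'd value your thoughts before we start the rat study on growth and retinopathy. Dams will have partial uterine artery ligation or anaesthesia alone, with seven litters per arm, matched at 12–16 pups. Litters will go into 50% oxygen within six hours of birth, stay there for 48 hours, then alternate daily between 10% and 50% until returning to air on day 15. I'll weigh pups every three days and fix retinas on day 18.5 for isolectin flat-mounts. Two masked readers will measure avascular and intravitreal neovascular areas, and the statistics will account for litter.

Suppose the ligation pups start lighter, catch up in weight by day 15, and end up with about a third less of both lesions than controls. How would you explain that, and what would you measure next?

I first ask what separates these groups besides placental supply. The opening 48 hours at 50% oxygen is twice the usual first exposure and could shift lesion severity. Would that cancel? Both arms receive it, so it could only create a difference if ligated pups responded differently to oxygen, which is the question being asked. It could hide an effect by pushing lesions to a floor or ceiling, but a one-third reduction argues against that. It mainly limits comparison of absolute values with the standard schedule.

Survival need not cancel, since ligation may remove the frailest fetuses. Matching litters at 12–16 controls competition for milk only if numbers stay matched. Still, selection would need substantial losses concentrated among susceptible pups to explain a third less disease, and records of fetal counts, births and deaths would expose that possibility. The laparotomy doesn't cancel either, although I'd expect poor maternal recovery to slow pup growth and worsen retinopathy, which is the opposite of this pattern.

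That leaves the growth itself. Pups that start lighter and draw level have grown proportionally faster while their retinal vessels were extending. Good postnatal growth, with its associated IGF-1 signalling, supports that extension. Less avascular retina then means less hypoxic drive for intravitreal vessels, so both lesions could fall through one mechanism. Prenatal hypoxia might also precondition the pups, altering erythropoietin or VEGF responses.

I'd therefore read this as real protection in this model, most likely through better normal vascularisation associated with catch-up growth or prenatal adaptation. Next I'd measure serum IGF-1 and erythropoietin, retinal VEGF and VEGFR2 activation, and vascular coverage at birth and around days 7, 15 and 18.5, including room-air pups from both arms. Then I'd limit catch-up by fostering into larger litters, treating controls alike. Losing the advantage would favour postnatal growth, while retaining it would favour prenatal conditioning.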